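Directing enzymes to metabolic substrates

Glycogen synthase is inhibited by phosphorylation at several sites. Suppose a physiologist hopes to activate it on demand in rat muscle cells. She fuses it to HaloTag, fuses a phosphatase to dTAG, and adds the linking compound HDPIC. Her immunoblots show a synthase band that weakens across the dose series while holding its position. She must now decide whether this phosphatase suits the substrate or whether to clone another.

The summed intensity of a total-protein band reports abundance, whereas phosphorylation is read from mobility or the phospho-to-total ratio. A stationary, weakening band therefore suggests protein loss. Chloroalkane bridges such as HDPIC can cause this in Halo fusions independently of recruited catalysis. Destabilisation by covalent labelling is one possible explanation, but it is unproven, and not every substrate is affected.

To distinguish the outcomes, the compound is titrated in cells expressing equal amounts of active phosphatase, an inactive mutant, or the recruiting tag alone. Total substrate is divided by a loading control, and phospho-signal by total substrate. Fading in all three backgrounds identifies depletion. Dephosphorylation is accepted only when a shift or reduced ratio depends on both compound and active enzyme.

Depletion says little about the enzyme's suitability, so cloning another would be premature. A phosphatase that fails with one tag pair can work quickly with another. The physiologist should first substitute bromoTAG for HaloTag, recruit the same enzyme with non-covalent BDPIC, and repeat the controls. Every new substrate requires this validation.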